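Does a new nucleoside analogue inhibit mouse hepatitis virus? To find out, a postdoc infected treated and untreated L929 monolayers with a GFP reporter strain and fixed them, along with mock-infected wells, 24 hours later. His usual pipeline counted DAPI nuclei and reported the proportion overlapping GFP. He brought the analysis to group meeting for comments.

The pipeline can miss the cells infected longest. By this hour, some fused cells are dying and have lost GFP although they remain on the plate. Calling them uninfected probably lowers the untreated baseline most and understates inhibition.

He should add a DAPI-only search that merges nearby nuclei and keeps large groups, tuned to catch hand-marked syncytia and almost nothing in equally dense mock wells. Each well then gets three readouts: syncytia, GFP area and cell number. The analogue is convincing if fusion and fluorescence both fall while cell number holds.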